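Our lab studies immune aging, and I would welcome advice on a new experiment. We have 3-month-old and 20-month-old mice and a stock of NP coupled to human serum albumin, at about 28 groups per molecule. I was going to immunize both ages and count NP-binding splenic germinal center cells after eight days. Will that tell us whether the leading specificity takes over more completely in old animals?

Probably not, because such a crowded carrier should let NP take over even in young mice. Save the old animals until you have titrated the hapten downward in young ones, staining with both NP and albumin probes. Find two loadings where the populations coexist, one led by albumin and one by NP. The ovalbumin guide values, about 3 and 9, may not transfer. For each loading, compare ages using the normal leader's frequency over its competitor's. If aging sharpens dominance, old mice should shift toward albumin with one and toward NP with the other.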